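Extra polymerase and nucleoprotein brighten the reporter in cells receiving virus-like particles. They can also conceal inhibition by a defective genome, although less reporter genome is packaged. Probably the added machinery relieves competition, though it may instead amplify unequal deliveries to one plateau.

A gene reporter for bacterial protein secretion has a similar blind spot. Secretion can drop by a third or more without dimming it, probably because the feedback linking them responds only to severe blockage. Both signals hold steady over a real loss.

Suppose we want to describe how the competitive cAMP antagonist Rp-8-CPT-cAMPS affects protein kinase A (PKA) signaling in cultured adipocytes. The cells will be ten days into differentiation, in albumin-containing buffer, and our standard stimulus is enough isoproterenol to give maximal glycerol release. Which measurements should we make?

The stimulus pushes an end product to its limit, where surplus drive can absorb inhibition. Isoproterenol resembles the extra viral machinery, and glycerol the secretion reporter. Measuring glycerol alone could therefore persuade us that phosphorylation was untouched.

Reserve must be established for each measurement. In vascular smooth muscle, the antagonist partly lowers receptor-evoked phosphorylation while sparing the maximal functional response, probably because that response needs little of the cell's PKA. Whether adipocytes agree needs testing.

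Collect matched isoproterenol curves for cAMP, PKA-substrate bands and glycerol, with and without antagonist, starting at 1 mM. Include the analog 8-Br-cAMP at a dose giving comparable bands. Calculate inhibition as 1 − (increase over basal with antagonist)/(increase without). Provisionally expect a value near one for analog-evoked bands and an intermediate value for receptor-evoked bands, even if maximal glycerol release gives zero.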